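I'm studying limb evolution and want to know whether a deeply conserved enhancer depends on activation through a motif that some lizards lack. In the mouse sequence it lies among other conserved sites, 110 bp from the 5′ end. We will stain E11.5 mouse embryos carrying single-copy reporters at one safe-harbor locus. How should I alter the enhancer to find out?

Position effects would be the usual concern, but your fixed locus takes care of them. More troublesome is that you are probing one member of a crowded group. Spoiling it may hinder its partners, while clearing out the area may remove opposing influences that cancel.

Substituting your motif could thus make it look essential, perhaps by disrupting a larger complex, and send you hunting for compensation that lizards never needed. Deletion alone could conceal a true activator.

Use both, since even several substitutions can silence an enhancer that works with the region gone. Make two different replacements of the whole motif, preserving spacing, and two nested 5′ truncations past it. Deleting just the motif may merely disrupt things again. Reduced expression in both classes, relative to wild type, supports activation.

Should the truncations stay active, invert 50–80 bp around the motif with and without a substitution. If both express, disruption is favored. Before rejecting activation, above all when inversion doesn't rescue, look for a repressor by mutating nearby sites singly and together with your motif.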